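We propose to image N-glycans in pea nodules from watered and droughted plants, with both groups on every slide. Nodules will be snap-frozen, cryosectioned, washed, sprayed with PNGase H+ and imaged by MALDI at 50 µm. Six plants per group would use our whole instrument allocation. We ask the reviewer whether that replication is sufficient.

Slide-to-slide variation is the obvious concern, but shared slides take care of it. My reservation is that the method wets tissue in which nothing has anchored the target. Such targets may rinse away, or remain beyond an enzyme's reach once dried. One of these probably explains why frozen soybean nodule sections can yield no N-glycans. If pea behaves likewise, no number of replicates will help, and the allocation will be spent on blanks. That is only a suspicion for pea, and laboratories' results are mixed.

I recommend fixing the nodules in 10% formalin for 24 hours and embedding them in paraffin. Dewax and rehydrate the sections, steam them for 30 minutes in citraconic buffer near pH 3, and dry them without a water exchange, since PNGase H+ works best near pH 2.6. Pilot this beside a frozen section, looking for xylosylated and core-fucosylated glycans. Then set the replicate number from the variation among plants prepared in a way that gives signal.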